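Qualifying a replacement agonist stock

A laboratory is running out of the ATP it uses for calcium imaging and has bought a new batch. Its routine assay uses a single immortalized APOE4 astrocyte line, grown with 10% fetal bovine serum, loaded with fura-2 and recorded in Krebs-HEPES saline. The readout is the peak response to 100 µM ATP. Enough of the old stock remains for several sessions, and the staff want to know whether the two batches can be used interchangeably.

A side-by-side test in the usual saline will answer this question. Saline becomes misleading when immortalized APOE3 astrocytes are part of a comparison, because a few minutes without serum lifts their peaks to the APOE4 level. Such work calls for 10% serum throughout recording. Here, every coverslip carries APOE4 cells, whose peaks change little on serum removal, so the established procedure is appropriate.

1. Decide beforehand how much disagreement between batches is acceptable, using the assay's normal variation as a guide.
2. Dilute each stock to 100 µM in the same Krebs-HEPES on the day of use, and confirm that both solutions are at pH 7.4.
3. Load sister coverslips of similar density with fura-2. Wash them two or three times in saline, and leave them for 20-30 minutes to complete de-esterification.
4. Record a stable baseline at 37°C and apply one batch of ATP. Use a fresh coverslip for each application, since receptor desensitization can reduce a second response. Alternate the batches through the session, keeping flow rate and exposure constant.
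5. Subtract background from the 340 nm and 380 nm signals and form the ratio R = F340/F380. The response is the maximum R minus the baseline R. Check that the dye is not saturated.
6. Repeat on at least three passages. For each passage, divide the mean response to the new batch by the mean response to the old one, and calculate a confidence interval from the logarithms of these ratios.

Matching the batches within each session matters most, because day-to-day variation could otherwise be mistaken for a difference in the reagent. Accept the new stock if the back-transformed interval lies within the chosen limits, and add sessions if it is too wide to decide. The conclusion applies to the concentration tested, so include lower concentrations if later experiments will depend on them.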